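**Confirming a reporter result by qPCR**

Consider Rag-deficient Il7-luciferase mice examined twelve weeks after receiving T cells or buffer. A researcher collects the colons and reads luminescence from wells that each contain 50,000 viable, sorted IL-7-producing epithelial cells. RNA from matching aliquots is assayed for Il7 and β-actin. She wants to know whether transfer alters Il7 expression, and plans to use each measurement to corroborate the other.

Reporter light is roughly proportional to the number of producing cells multiplied by their average promoter activity. This matters when whole colons are imaged. Restored T cells consume IL-7 and reverse epithelial overgrowth, so the organ dims. Yet Il7/β-actin can rise, because normalization largely cancels the lost epithelium while consumption apparently eases receptor-dependent repression of Il7.

Here, every well holds the same number of producers. Organ size cannot affect the signal, and the researcher's plan is sound.

Subtract the blank from each well, average the wells for each mouse, and divide the recipient mean by the control mean. For qPCR, subtract the β-actin Ct from the Il7 Ct, take the recipient-minus-control difference as ΔΔCt, and calculate 2^(−ΔΔCt). Compare the two fold changes directly. They should agree in direction, although their sizes may differ.

A modest increase in both would fit relief of repression. That mechanism is inferred, and reports from different laboratories conflict, so check the direction in an independent cohort of your own mice.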